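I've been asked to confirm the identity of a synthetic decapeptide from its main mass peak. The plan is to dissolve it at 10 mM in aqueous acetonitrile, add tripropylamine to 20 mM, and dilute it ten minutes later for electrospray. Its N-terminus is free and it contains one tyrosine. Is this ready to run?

The sample meets a reagent before I identify it, and reagents can make species that then pass for originals. In DNA footprinting, the thymine substitute aminoallyl-dU is cleaved, for unknown reasons, in reactions meant for guanine and adenine, and its bands confuse the reading.

My equivalent would be propionaldehyde, which even fresh tripropylamine can carry and which adds 40 Da to peptide N-termini. But each adduct consumes an aldehyde molecule, so displacing my main peak would take a supply comparable to the peptide.

At a rough 0.05–0.07% of the amine, I have 10–14 µM aldehyde against 10,000 µM peptide. Complete reaction would modify about 0.1%, and a tenfold underestimate would still leave nearly 99% untouched. Pretreating the base with a primary amine would not change my answer. I'll run the plan as written and assign the main peak normally.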